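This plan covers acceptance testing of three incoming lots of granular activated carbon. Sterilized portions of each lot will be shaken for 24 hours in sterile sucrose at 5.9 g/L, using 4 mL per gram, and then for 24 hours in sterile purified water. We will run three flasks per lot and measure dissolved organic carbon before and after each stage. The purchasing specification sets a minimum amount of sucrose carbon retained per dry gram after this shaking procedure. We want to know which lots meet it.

Calculate retention from a carbon balance on each flask. Uptake is the fall in dissolved organic carbon concentration during loading, multiplied by the solution volume and divided by the dry mass. Release is the rise in concentration during rinsing, multiplied by the rinse volume and divided by the same mass, allowing for liquid carried over. Retention is uptake minus release, expressed in mg carbon per gram.

Flask results become misleading when cell growth in a closed batch is used to select a preload for once-through groundwater columns. There, a mineral-limited flask can favour LB although sucrose builds more early biofilm under flow. In this plan, everything is sterile and the specification concerns retention after shaking, so the flasks measure exactly the property being purchased.

We will tabulate uptake, release and retention for every flask, then give the mean and standard deviation for each lot. Lots whose mean retention reaches the specified minimum will be accepted, and the others will be returned.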